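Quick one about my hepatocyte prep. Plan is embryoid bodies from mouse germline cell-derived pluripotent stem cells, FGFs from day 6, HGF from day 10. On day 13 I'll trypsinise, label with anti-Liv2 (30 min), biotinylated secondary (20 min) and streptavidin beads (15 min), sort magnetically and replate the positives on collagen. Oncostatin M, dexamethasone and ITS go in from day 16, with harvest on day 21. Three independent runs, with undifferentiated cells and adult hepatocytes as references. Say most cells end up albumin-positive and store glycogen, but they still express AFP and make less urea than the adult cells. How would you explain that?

You've most likely made immature, fetal-like hepatocytes. They have committed to the lineage and gained some function, but haven't finished maturing, which is the usual outcome of this kind of protocol.

Albumin comes on early, in hepatoblasts, and glycogen storage develops before birth. AFP is only shut down after birth, and urea cycle capacity rises steeply around birth and afterwards. Your four readouts therefore fit a late fetal or perinatal cell well. Liv2 selects hepatoblast-stage cells, and you then give them just five days of oncostatin M and dexamethasone on collagen, whereas the liver takes weeks to mature, helped by postnatal hormonal and nutritional changes, three-dimensional contacts and non-parenchymal neighbours.

I did wonder whether the day 13 sort could be holding them back. For that, trypsin and about an hour of labelling would have to leave a lasting defect in the surviving cells. But surface proteins are replaced within roughly a day or two, and yours have three days to recover before the maturation factors and eight before harvest. Their albumin and glycogen also show that differentiation went ahead. Since unsorted stem cell cultures typically retain AFP and make less urea too, there's no reason to blame the sort.

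If the three runs agree, I'd describe them as hepatocyte-like cells with a fetal phenotype and partial metabolic function, with the gap from the adult reference reflecting developmental stage.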